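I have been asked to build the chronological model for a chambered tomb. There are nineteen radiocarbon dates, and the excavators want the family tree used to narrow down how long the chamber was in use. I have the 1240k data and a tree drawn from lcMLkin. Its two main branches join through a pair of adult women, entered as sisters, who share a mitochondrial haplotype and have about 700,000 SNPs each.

My model will inherit every generation in this tree. If those women are mother and daughter, one branch shifts by a few decades. Their label rests on k0, the estimated unshared fraction of the genome, which can come out sibling-like for a parent and child even at this coverage. I know of no reliable error rate, so I will check all first-degree links before modelling.

I'll impute each person separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length. A few very long segments covering nearly all the autosomes would mean parent and child. More pieces covering about three quarters would mean siblings.

I also need pseudo-haploid mismatch rates along the chromosomes. Calling the unrelated average b, I'll widen 1 Mb windows until their standard error is well under 0.25b. Mother and daughter should hold near 0.75b, whereas sisters should also have long runs at b and 0.5b.

If both checks agree, they outrank k0, and other relatives must identify any mother. Whatever stays unresolved gets alternative chronologies.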